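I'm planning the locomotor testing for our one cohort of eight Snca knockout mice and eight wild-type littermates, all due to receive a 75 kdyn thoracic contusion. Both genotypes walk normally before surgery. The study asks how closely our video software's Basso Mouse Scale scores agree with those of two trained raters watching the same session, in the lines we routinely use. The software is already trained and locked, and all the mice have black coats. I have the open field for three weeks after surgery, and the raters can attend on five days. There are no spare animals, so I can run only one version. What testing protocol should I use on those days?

The comparison here is between software and people scoring the same behaviour, so I need sessions that cover a broad range of the scale and are visible to both. A 75 kdyn contusion should produce severe early impairment followed by partial recovery, which makes the spacing of the five days useful.

The Snca deletion could alter activity or recovery, but both genotypes walk normally beforehand, and a real difference would be seen by software and raters alike. It gives me no reason for a special protocol. Analgesia may slow the mice early on, but again both methods watch the same animal, so I would keep normal pain relief.

The floor provides contrast as well as footing. Black coats should show clearly against a pale surface, and the uniform colour avoids a tracking difference between genotypes. Since the software is locked, changing its usual lighting or camera position would add risk. Urine can make the floor slippery and reflective, but routine bladder expression and cleaning should cover that.

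The raters themselves are also objects in the scene, and they could block the camera or influence each other. Standing outside its view and scoring separately is enough. Repeated exposure may reduce exploration, although five short sessions are unlikely to prevent scoring. Three weeks may miss the final plateau, but agreement does not require complete recovery.

I would use the standard Basso Mouse Scale protocol on days 1, 3, 7, 14 and 21, testing each mouse alone for four minutes at a consistent time, after bladder expression. Both raters would score each hindlimb live while that same session is recorded in the software's usual setup. My two precautions are to have them record scores before conferring, blind to genotype and software output, and to account for repeated measurements of each mouse when estimating agreement. I am confident that the ordinary protocol fits this question, although the conclusions will apply only to the range of scores these sixteen mice reach.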